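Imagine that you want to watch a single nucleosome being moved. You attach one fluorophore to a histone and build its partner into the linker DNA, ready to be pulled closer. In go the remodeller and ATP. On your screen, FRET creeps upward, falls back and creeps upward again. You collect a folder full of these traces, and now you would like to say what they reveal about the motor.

The dye reporting the movement also has to enter the core, and it can get in the way. Those cycles might therefore be failures that your label created. So run a native-gel sliding assay with entry-labelled, exit-labelled and unlabelled nucleosomes, otherwise identical, and compare the proportion that moves. If the entry label lowers it, don't read resets as reversals. Next, repeat the imaging without ATP. Mere binding can give about half the climb and reset just as frequently, so neither feature proves motor activity. Results differ among laboratories, which is why you test your own substrate.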